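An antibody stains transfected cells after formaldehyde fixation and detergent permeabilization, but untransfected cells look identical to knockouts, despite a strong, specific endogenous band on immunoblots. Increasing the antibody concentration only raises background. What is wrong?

Most likely the endogenous protein is below the staining detection limit, often because fixation masks most epitopes. Overexpression leaves enough accessible to see, while blotting exposes them by denaturation. Try these in order, alongside knockouts:

1. Unmask the epitope by fixing in methanol at -20°C for 10 minutes, or heating formaldehyde-fixed cells in pH 6 citrate at 95°C for 10 minutes. For stronger denaturation, replace permeabilization with 5% SDS in Tris-EDTA, pH 9, for 30 minutes, then 95°C for 5, and wash well. Results with SDS vary, so check that cells and organelle markers survive. New specific signal points to masking.
2. Use tyramide amplification, since a sparse or diffuse protein can blot well yet stain faintly.
3. Fix for a full 15 to 20 minutes and permeabilize more gently, in case soluble protein is washing out.

If none separates wild type from knockout, change antibody or tag the endogenous gene.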